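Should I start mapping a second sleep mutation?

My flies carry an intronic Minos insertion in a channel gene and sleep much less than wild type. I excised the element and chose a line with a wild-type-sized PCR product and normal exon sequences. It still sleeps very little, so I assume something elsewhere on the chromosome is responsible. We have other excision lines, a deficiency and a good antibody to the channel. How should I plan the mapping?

Check the protein before mapping. Your supposed revertant may still be mutant, because complete excision and normal exons can coexist with undetectable protein. This is documented for just one allele, so test it directly.

Stain every excision line beside wild-type and null controls. If yours stains weakly, score sleep and staining over the deficiency against heterozygous controls. If it fails to complement, try cDNA rescue and sequence the whole locus, including introns, against the parental chromosome. Mapping elsewhere becomes sensible if lines with normal protein still sleep poorly and complement the deficiency.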